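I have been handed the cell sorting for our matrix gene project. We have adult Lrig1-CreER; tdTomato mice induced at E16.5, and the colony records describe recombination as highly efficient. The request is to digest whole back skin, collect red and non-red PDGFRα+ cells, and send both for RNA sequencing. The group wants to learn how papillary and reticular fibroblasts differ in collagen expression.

What will actually be in my red tube? Calling it papillary would be wrong. Sparse induction would give mainly arrector pili and dermal papilla label. Ours is efficient, so alongside those and papillary cells I expect plenty of dermal sheath, some reticular fibroblasts and occasional Sca1+ cells from the fat layer. Digestion will erase their positions, and the mixture could blur the difference we want.

I will therefore section a piece from each pilot mouse first. In each compartment I will divide red PDGFRα+ cells by all PDGFRα+ cells, scoring sheath separately. The reticular share is too poorly established to borrow a number. Uninduced skin will show any leak, and all donors should be in telogen.

Sca1 goes into the panel to flag lower dermal cells. Dlk1 protein is absent at this age, and CD26 cannot rescue a papillary gate because most adult reticular fibroblasts carry it.

I will name the samples "Lrig1-traced" and "untraced". Comparing layers calls for microdissection, and comparing lineages calls for a complementary E16.5 Dlk1-CreER trace.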